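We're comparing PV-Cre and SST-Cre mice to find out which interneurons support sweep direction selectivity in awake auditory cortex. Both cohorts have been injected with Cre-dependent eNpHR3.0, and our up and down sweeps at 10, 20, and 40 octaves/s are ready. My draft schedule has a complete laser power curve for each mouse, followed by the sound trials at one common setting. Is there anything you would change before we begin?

Running a complete power curve is customary, but its upper end may disrupt what you came to measure. Severe loss of inhibition can abolish evoked responses and leave cortex permanently bursting. Lit and unlit trials would share that state, potentially making both cell types look irrelevant.

Replace the curve with an ascending search. After recording an unexposed baseline, apply brief, faint pulses without sound, and go no higher once spontaneous firing plainly climbs. Drop the common setting too, since identical light doesn't mean identical suppression. Match the cohorts on population firing increase, 100 × (on − off)/off, within 25–100%.

Interleave your trials, with light spanning 500 ms before to 300 ms after each sweep. Calculate |U − D|/(U + D) from the up and down responses, after removing each condition's 200 ms prestimulus baseline and zeroing negatives.

Not every lab sees trouble with bright light, and its likelihood is unknown. Verify in each mouse that light-off firing, burstiness, and sound responses still resemble baseline after the search and when you finish. Otherwise, withhold judgment on any null.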